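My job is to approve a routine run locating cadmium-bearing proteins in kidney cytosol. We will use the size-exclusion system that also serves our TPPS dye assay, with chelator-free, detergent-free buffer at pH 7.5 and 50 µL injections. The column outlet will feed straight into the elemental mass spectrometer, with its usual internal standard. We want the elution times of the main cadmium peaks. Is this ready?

The obvious fear is that the eluent will strip off the metal, but it is near neutral and has no chelator.

I pause instead at protein-rich material entering a sensitive detection step, because samples can smother their own signals. On this very system, proteins can bind metal-free TPPS and red-shift it, so a cadmium binder gives no 414 nm peak unless the reagent includes 0.1% SDS. Should the lack of detergent bother me?

That masking requires a dye for the protein to bind. Tracing the flow path, I find none, since the eluate goes directly to an instrument that atomises it and counts cadmium by mass. There is no absorbance band to shift, and nothing for SDS to rescue. I'll approve the run in the stated buffer and take the elution times from the cadmium trace as usual.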